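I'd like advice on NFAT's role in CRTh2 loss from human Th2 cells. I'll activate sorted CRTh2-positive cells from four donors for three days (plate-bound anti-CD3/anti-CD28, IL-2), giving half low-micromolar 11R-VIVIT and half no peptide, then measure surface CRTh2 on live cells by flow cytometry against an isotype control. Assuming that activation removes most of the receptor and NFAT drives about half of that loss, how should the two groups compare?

The 11R-VIVIT group should retain clearly more surface CRTh2 than the group without peptide, while still falling well short of the starting level. As a rough illustration, if activation takes the signal from 100 to 20, removing NFAT's half of that loss would leave about 60. Incomplete inhibition over three days would put it somewhat lower.

VIVIT blocks the docking of calcineurin onto NFAT, which limits NFAT dephosphorylation and nuclear entry, and the arginine tail carries it into cells. It leaves the other pathways downstream of CD3 and CD28 largely intact, so the NFAT-independent loss continues in both groups.

With no peptide in the comparison group, one might wonder whether the arginine tail could itself preserve CRTh2. It would have to substantially blunt activation or disturb receptor turnover to rival a difference this large. That is unlikely at low micromolar concentrations, which are usually well tolerated, and gating on live cells removes dead cells that would distort the staining. Your added IL-2 also offsets the drop in the cells' own IL-2 when NFAT is inhibited.

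Compare the groups within each donor, using both the percentage of CRTh2-positive cells and the median fluorescence above isotype. Donors will differ in absolute staining, but you should expect a partial rescue in the same direction across the four.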